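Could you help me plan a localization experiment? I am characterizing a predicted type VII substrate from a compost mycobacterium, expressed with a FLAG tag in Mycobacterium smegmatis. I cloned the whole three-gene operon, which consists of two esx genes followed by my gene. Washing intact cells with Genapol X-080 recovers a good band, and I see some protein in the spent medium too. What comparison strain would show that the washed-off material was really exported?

Build the same plasmid without its two esx genes. Leave the promoter, your gene's ribosome-binding site, its coding region, its motif and FLAG as they are. A motif point mutation is tempting, but it can empty the medium without weakening the Genapol band, making exported protein look like contamination.

1. Grow both strains together in separate flasks and blot whole cells, spent medium, detergent wash and washed pellet.
2. Check that the deletion strain makes enough protein for a blank wash to mean something. Blocked substrates often fail to build up, so do not expect a stronger cellular band.
3. Probe for a lysis marker, which should stay with the cells, and a native surface protein, which should be extracted from both strains.
4. Accept the control if FLAG remains in cells and disappears from both wash and medium. If it stays in the wash, try a host lacking the responsible secretion system.
5. Confirm exposure by staining intact cells.

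The deletion has not been widely validated, so treat step 4 as a real test.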